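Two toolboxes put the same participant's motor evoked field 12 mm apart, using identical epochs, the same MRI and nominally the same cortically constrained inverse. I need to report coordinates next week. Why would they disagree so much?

My best bet is different coregistrations or inverse defaults. Either can tip a broad maximum onto the neighbouring fold, which easily gives 12 mm. First rule out a reporting mismatch by displaying both peaks on the participant's MRI. If they land on the same spot, you're comparing coordinate frames, such as FreeSurfer surface RAS and scanner RAS, or different MNI transforms.

Otherwise, work through these:

1. Compare the head-to-MRI transforms. The same MRI doesn't guarantee the same alignment, so use the better head shape fit in both.
2. Match depth weighting, noise normalisation, orientation constraint, regularisation and covariance rank. Plain minimum norm favours superficial cortex, whereas dSPM and sLORETA often peak deeper.
3. Match the source surface, vertex spacing, head model and how fixed orientations are computed, which alone can move a peak this far. Decimated, full-resolution and patch-averaged white surface normals are fairly similar, while link vectors joining corresponding white and pial vertices differ more. With high SNR and little head movement, link vectors may fit better, so compare model evidence if you need to choose.
4. Pick peaks identically, using the same time window and magnitude measure. Largely overlapping maps with different maxima indicate an unstable peak.

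The quickest way to split the problem is to run both inverses on one forward matrix. If they now agree, the cause is geometry or the head model. If not, it's the inverse settings or peak picking.

For next week, use your planned pipeline once its alignment is verified, and cross-check it with a dipole fit near the hand knob, assuming hand movements. Report the coordinate frame, software version and settings, along with any remaining disagreement.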